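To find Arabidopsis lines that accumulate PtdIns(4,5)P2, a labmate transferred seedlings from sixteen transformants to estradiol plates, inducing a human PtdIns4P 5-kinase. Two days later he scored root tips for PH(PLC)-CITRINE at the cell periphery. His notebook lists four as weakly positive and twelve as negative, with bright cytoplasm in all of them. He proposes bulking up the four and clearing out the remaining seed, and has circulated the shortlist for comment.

The shortlist should not be used, and no seed should be thrown away. In Arabidopsis roots, PH(PLC) may stay cytosolic even after two days of induction have shifted PtdInsP massively toward PtdInsP2. The screen can therefore miss essentially the entire effect, and the twelve negatives could include the best lines. Bright cytoplasm only shows that the probe is present. It might lose out to endogenous lipid-binding proteins, or the lipid might be too short-lived, but neither explanation is established. Adding brefeldin A to coax recruitment would disturb trafficking and phosphatase localization.

The decision needs a biochemical measurement of all sixteen lines.

1. Set up induced and mock samples for each transformant and the parent. Allow at least three replicates, each containing three seedlings about six days old.
2. Incubate each with 10 µCi of ³²P-orthophosphate for roughly 20 hours. Resolve the extracted lipids on thin-layer plates and read them with a phosphorimager. If isotopes are unavailable, find a partner lab or use phosphoinositide mass spectrometry.
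3. Work out PtdInsP2/total labeled phospholipid, PtdInsP/total labeled phospholipid, and PtdInsP2/PtdInsP. Convert each into an induced/mock fold change.
4. Save lines that match the parent without inducer and repeatedly outstrip its response in both PtdInsP2 and the ratio. A doubling is a sensible first criterion, though it has not been validated and should reflect the noise among replicates.
5. Try several doses and durations on those lines, looking for product gain paired with substrate loss. Settle on the briefest treatment that suffices, as roots can become abnormal within 12 hours.

His confocal time is better spent on PH(FAPP1), introduced in a separate color or after segregating out PH(PLC). A fall in its membrane/cytosol ratio supports PtdIns4P consumption but cannot rank the lines.

The write-up should acknowledge that the plates do not distinguish isomers, that whole seedlings mask tissue differences, and that any phenotype may partly result from lost PtdInsP.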